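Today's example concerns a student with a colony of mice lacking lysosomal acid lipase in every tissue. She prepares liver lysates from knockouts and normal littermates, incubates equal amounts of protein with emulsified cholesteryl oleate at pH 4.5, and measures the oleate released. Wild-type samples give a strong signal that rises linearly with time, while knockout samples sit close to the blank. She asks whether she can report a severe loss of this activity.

She can, and I want you to see why. You may remember that acid lipase assays sometimes conceal this very deficiency. That happens when triglyceride or retinyl ester is offered in phosphatidylcholine alone. Without negatively charged phospholipids, lysosomal acid lipase is sluggish, while other liver enzymes keep cleaving those substrates. The genotypes can end up looking alike.

Now look at what she put in the tube. It was a cholesteryl ester, and lysosomal acid lipase is the limiting enzyme for its hydrolysis at acid pH. We have no reason to expect a large contribution from other lipases, and her controls show plenty of signal to lose.

So she does the usual analysis. She subtracts the blank, converts the signal to nanomoles per hour per milligram of protein, and compares genotypes with each mouse counted once. She reports the reduction with a confidence interval and calls it a loss of acid cholesteryl ester hydrolase activity. Any claim about triglycerides would need its own measurement.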